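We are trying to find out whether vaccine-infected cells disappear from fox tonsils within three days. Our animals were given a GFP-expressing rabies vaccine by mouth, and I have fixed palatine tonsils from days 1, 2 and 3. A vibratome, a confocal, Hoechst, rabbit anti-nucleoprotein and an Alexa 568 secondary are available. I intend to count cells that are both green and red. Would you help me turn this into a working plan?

Change the inclusion rule first: a cell with nucleoprotein (N) counts whether or not it is green. The two signals agree on day 1, but by days 2 and 3 strongly red cells can lack GFP, probably because N inclusions outlast the soluble reporter. Demanding both could produce the very disappearance you are testing for.

1. Take systematically spaced 150 µm slices with the surface epithelium intact, and stain with your antibodies and Hoechst.
2. Find foci in red overviews, then collect sequential stacks at 405, 488 and 561 nm.
3. Derive the cytoplasmic N cutoff from unvaccinated tonsil and secondary-only slices.
4. Tally double-positive and N-only cells for each fox. List GFP-only cells separately and check them for autofluorescence or poor antibody penetration.
5. Calculate density as (double-positive + N-only cells) / surveyed volume, including tissue without foci.

Judge disappearance from that density, with the GFP curve plotted alongside. The evidence for the divergence comes from few animals and gives no reliable percentage, so measure the N-only fraction on each day.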